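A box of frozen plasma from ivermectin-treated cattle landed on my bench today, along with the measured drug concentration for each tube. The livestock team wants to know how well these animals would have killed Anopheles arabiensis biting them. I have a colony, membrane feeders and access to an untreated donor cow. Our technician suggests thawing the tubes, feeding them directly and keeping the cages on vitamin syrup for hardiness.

My biggest concern is the missing red cells. Plasma makes ivermectin look weaker than whole blood does in An. dirus, yet stronger in An. minimus. The reason is unknown, so I cannot guess which way An. arabiensis will go, and drug-free cups will not tell me.

I'll rebuild the meals with fresh, compatible red cells to a cattle hematocrit of about 0.35. Meal concentration is plasma concentration × (1 − hematocrit), so each tube's value gets multiplied by 0.65. Equivalence to fresh blood is unproven. Before spending the samples, I'll compare rebuilt and fresh blood in this colony at matched, partly lethal concentrations.

Leaving the syrup on could make the drug look less potent. New adults will get 5% multivitamin syrup plus 5% sucrose for two days, then plain 10% sucrose. They'll feed at 5–7 days old after 16–20 hours on water, and engorged females will return to sucrose for ten days of scoring. I can't assume this schedule suits my species, so a sugar-only cage will show whether it lowers background deaths without changing sensitivity much.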